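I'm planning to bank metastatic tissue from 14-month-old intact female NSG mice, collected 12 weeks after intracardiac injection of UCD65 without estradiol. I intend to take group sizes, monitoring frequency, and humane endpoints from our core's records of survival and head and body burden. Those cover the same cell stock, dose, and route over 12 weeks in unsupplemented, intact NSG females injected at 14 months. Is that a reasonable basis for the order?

Records like these come from following tumor growth and survival in the very kind of host you will use, so they already include the disease that UCD65 produces in aged mice without added estradiol. Forecasts go wrong when a need for supplementation in young mice is assumed to hold in old ones. Your figures match on age, hormone status, strain, cells, route, and duration.

Divide the number of affected survivors you need by the product of recorded survival and incidence among survivors. Keep the core's monitoring and endpoints, and place the order.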